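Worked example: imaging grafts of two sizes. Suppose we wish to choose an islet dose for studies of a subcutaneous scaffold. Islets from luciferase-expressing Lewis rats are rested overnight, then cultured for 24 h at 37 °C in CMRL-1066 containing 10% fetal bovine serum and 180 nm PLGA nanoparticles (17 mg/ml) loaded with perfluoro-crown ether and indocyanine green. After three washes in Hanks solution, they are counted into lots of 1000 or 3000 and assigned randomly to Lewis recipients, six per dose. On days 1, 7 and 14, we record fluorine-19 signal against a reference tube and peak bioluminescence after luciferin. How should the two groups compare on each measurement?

The two measurements report different things. Fluorine-19 signal is proportional to the amount of perfluoro-crown ether present, with essentially no tissue background. Bioluminescence requires luciferase, ATP, oxygen and luciferin, so it reports living cells that the substrate can reach. Because the islets were labelled before being divided, 3000 should carry about three times the fluorine and three times the luciferase of 1000.

Could a day in 17 mg/ml nanoparticles damage the islets enough to upset this? PLGA degrades over weeks and releases little acid into buffered medium in 24 h, the perfluorocarbon is inert, and free particles are washed away. Extensive killing is therefore unlikely. Moreover, the lots are counted and randomised after labelling, so both doses share any modest injury. If a tenth of the cells were lost, we would be comparing the equivalents of 900 and 2700 islets, still a threefold difference. Any effect on insulin secretion would also be shared, and neither signal measures secretion.

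Over time, the measurements can diverge. Subcutaneous tissue is poorly vascularised, so some islets will die early, while ingrowing vessels improve oxygen and luciferin delivery to the survivors. Light output reflects both processes, and competition for oxygen may narrow the larger graft's advantage. Fluorine should decline as label is cleared, but some can remain in debris and macrophages after islets die.

The 3000-islet group should therefore be higher on both measurements. Expect roughly three times the fluorine signal on day 1, with a broadly similar ratio on days 7 and 14, and roughly two to three times the bioluminescence, with more scatter between animals.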